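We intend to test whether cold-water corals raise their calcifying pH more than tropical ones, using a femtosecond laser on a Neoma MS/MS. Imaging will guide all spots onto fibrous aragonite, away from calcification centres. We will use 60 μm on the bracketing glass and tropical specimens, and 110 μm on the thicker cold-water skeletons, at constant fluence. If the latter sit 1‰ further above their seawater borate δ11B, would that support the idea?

The isotopically light calcification centres would be the standard objection, but your imaging avoids them.

What troubles me is that an instrument setting changes along with the biology, and the standard follows only one group. Any fractionation tied to that setting gets removed from one side of the comparison and credited to nature on the other.

With a nanosecond laser on your spectrometer, carbonate δ11B goes up when the spot is larger than the glass's, even though plasma loading and earlier instruments suggest it should go down. That would mimic the extra pH elevation you are seeking. The proposed cause, coarser aerosol, is untested, and femtosecond pulses make different aerosol, so both sign and size are open for your laser. The result would not yet support your idea.

Measure both groups and the glass at one diameter, within 10 μm, with common fluence, repetition rate and mode. Start from equal diameters rather than equal ablated masses, as that works best in the nanosecond case even for material removed twice as fast as glass. Then test your own laser by fixing the glass at 60 μm and running a homogeneous carbonate in triplicate at 40, 60 and 110 μm, in a session that resolves shifts below 1‰. Interpret the corals once a secondary aragonite standard returns its accepted value at your chosen settings.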